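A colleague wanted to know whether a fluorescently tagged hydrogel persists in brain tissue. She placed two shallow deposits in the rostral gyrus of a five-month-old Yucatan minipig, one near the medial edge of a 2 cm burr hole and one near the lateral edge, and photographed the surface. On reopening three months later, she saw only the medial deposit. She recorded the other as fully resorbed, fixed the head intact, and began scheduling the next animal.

Resorption has not been shown, because she may never have seen the injected tissue again. A young Yucatan's skull remodels over those months, tending to hide the lateral side of this field and spare the medial side. She should trace the photographed vessels in the fixed head, remove the lateral rim, and inspect the cortex beneath it. Future deposits belong one behind the other in the medial half, clear of the sagittal sinus and its veins. Since the displacement is known only qualitatively, she should also log rim distances at placement and reopening.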